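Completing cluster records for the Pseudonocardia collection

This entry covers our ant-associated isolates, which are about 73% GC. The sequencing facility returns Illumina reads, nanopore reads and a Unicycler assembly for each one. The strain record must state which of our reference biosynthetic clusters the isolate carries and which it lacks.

1. Assemble the nanopore reads separately with Canu. Unicycler inherits Illumina gaps and can drop whole clusters, sometimes a tenth of the genome, despite deep PCR-free coverage.
2. Polish with Pilon, because indels disrupt annotation. This is optional with R10.4 at 40× or above.
3. Compare both assemblies by nucleotide alignment, since frameshifts mask protein matches. Check every isolate, as labs' results differ and hybrids can be nearly complete at 30–68% GC.
4. Record "absent" only when raw long reads mapped to a carrier genome confirm the Canu result, because any assembly can omit sequence.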